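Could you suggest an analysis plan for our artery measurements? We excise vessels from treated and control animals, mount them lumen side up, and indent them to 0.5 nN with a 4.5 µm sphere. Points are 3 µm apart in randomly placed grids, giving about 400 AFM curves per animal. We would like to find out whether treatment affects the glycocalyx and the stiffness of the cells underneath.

Plan to measure how much surface is coated separately from how long the coat is. Excised vessels have bare patches, which a brush model misreads as short brushes on stiff cells. Pooling would understate length and overstate stiffness.

1. Keep curves even if their modulus never plateaus. Obtain shallow and deep Hertz moduli near contact and near peak force.

2. Calculate probe-to-cell separation h from the deep fit. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) within 0.2 < h/L < 0.9, where R is probe radius, N is grafting density and L is length.

3. Most importantly, classify before interpreting. Run a two-component Gaussian mixture on log L and log deep modulus from many random starts, and keep the best. Call the long, soft population covered.

4. Give each animal a covered fraction and a log-averaged length from covered sites alone. For cell stiffness, use deep moduli where covered and shallow moduli where bare.

This procedure has had little validation, and it produces two groups regardless. Check that labels form patches and that partial hyaluronidase digestion transfers curves to the bare group with little change in either center.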